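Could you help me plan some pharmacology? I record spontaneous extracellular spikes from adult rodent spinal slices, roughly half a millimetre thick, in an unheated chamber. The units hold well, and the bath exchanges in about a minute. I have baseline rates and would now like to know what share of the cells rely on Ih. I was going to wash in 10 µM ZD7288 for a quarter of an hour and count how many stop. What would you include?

Ih can persist inside a thick, cool slice long after the chamber has filled with blocker. At your concentration, nearly complete block can take 70–90 minutes, so a count at fifteen would probably miss many dependent cells.

Plan on 90 minutes of ZD7288. Record baseline until minute 10, then apply 5 µM NBQX and 20 µM picrotoxin for the rest of the session. Add ZD7288 at minute 40. Call a unit inhibited if its rate at minutes 125–130 is no more than a fifth of its rate at minutes 35–40.

The evidence for that duration is limited, so let Ih itself decide if you can patch. In a few cells at your normal depth, temperature and flow, repeat 1.5-second steps from −60 to −130 mV. Subtract instantaneous from steady-state current, and find when 1 − I(t)/I(baseline) settles close to one. Do not substitute a stable spike rate, because cells can fire through partial block.

Include vehicle sessions of equal length and monitor spike shapes. Long applications can have other actions, so treat silencing as supporting evidence.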